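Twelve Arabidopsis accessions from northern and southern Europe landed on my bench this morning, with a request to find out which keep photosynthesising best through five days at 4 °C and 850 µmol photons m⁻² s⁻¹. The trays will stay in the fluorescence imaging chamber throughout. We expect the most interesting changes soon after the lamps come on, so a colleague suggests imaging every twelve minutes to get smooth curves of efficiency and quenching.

I will image every 60 minutes instead. Saturating pulses barely increase the daily light, but more frequent ones can substantially inhibit chilled plants, and I would read that as cold sensitivity. Any daytime dark relaxation will last about two minutes, since longer spells may also stress them. The morning kinetics can come from spare plants.

Because the threshold is poorly established, I will measure a matched tray only before dawn, comparing Fv/Fm each day and ΦPSII once at the close. If my hourly plants trail it, I will measure less often.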